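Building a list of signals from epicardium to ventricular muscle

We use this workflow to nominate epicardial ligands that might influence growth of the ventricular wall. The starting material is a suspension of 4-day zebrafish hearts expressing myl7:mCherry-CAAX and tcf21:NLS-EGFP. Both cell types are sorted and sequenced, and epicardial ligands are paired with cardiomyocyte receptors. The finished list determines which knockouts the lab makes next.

The customary sort discards every event with both colors, but here that removes some of the very cells lying against the ventricular muscle. A subset of ventricular epicardium shows low mCherry. Without it, the ligand list probably leans toward the outflow tract.

1. Map double-positive cells in intact, age-matched hearts before choosing gates. Use sensitive confocal settings and single planes, because neighboring muscle obscures faint epicardial signal. Evidence for this pattern is limited, so your own regional counts should decide.
2. Retain live double-positive singlets if imaging identifies them as epicardium, setting boundaries with unlabeled and single-color hearts. This matters most, because analysis cannot recover discarded cells. Require cardiomyocytes to lack EGFP.
3. Dissect off the outflow tract when preparing the suspension, since widening the gate does not remove its epicardium.
4. Check that sorted and imaged ventricular double-positive fractions roughly agree, because a surplus suggests doublets.
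5. Pair ligands with receptors only after confirming postnb, wt1a and aldh1a2 enrichment and sarcomeric depletion against cardiomyocytes. Otherwise, muscle ligands could be credited to the epicardium.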